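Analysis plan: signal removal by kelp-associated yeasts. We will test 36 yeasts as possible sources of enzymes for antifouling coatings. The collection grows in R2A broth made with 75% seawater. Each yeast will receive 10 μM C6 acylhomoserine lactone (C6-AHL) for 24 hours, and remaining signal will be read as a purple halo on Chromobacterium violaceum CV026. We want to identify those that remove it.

Blank wells can arise from seawater R2A alone, making every yeast appear to degrade AHL. We will therefore use this medium only for growth. We will pellet 0.5 mL of culture, wash once with phosphate-buffered saline (PBS), and resuspend in 0.5 mL of PBS containing 10 μM C6-AHL. After shaking for 24 hours at 30°C, we will test supernatants on CV026. Halo loss will identify a candidate only if the final pH is below 7.5 and identically incubated cell-free PBS with AHL gives a clearly purple halo.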